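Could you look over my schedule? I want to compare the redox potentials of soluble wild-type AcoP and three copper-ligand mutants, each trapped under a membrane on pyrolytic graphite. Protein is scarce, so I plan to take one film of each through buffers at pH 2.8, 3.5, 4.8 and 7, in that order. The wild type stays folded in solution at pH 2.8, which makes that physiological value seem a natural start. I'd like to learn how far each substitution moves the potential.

Start at pH 4.8, because your present order could cost you every film before you get a useful number. Wild-type AcoP largely loses its direct wave on graphite at pH 3.5 or lower, however well it tolerates acid in solution. Moving back to pH 4.8 seems not to restore it, though that rests on casual observation. Each mutant is a new pairing with the surface and needs its own usable range established.

1. Record a stable wave for each protein that gives one at pH 4.8. Average the oxidation and reduction peak potentials, then subtract the wild-type value. This secures your main comparison.
2. Test recovery before committing protein to separate films for every buffer. Expose the electrode to the target pH, bring it back to pH 4.8 and rescan over time. Put the most acidic buffer last.
3. Give a control film of the same protein identical transfers and timing, entirely at pH 4.8. Otherwise, you can't separate the effect of pH from ordinary signal decay.
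4. If the exposed film recovers to the control's level, keep using it. If it remains weaker, try a fresh film at each pH, going down in small increments, and collect potentials only where the wave is steady.
5. Check pH 7 in the same way. The wild-type wave is unstable there on graphite, and 200 mM NaCl stabilizes it. Verify that for the mutants, and use matching salt for all proteins being compared.

Don't score a mutant as inactive because its trace is flat in acid. The wild type loses its signal there too, and even its activity in that state is unresolved.

Base your ranking on pH 4.8, noting that it is above the native pH of 2.5–3, and add other buffers only where both mutant and wild type give stable waves.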